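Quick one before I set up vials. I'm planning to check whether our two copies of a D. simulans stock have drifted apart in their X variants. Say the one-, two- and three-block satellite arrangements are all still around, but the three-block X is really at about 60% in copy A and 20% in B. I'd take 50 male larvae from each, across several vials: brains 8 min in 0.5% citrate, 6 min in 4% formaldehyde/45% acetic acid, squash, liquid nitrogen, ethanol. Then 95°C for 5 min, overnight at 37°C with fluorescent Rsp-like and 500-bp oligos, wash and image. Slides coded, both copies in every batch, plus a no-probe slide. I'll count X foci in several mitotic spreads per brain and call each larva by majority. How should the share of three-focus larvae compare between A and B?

Each male larva carries one X, so 50 larvae sample 50 chromosomes without any heterozygotes to interpret. The stated frequencies predict about 30 three-focus larvae in A and 10 in B, provided that foci faithfully represent blocks.

The main risk is that squashing or uneven hybridisation changes the count. Neighbouring blocks can merge on a condensed chromosome, a weak block can be missed, and separated sister chromatids can look like extra foci. However, the citrate swelling, acid fixation, heat denaturation and overnight hybridisation are suitable for abundant satellites, which give bright signals. Counting positions along the X, with sister signals treated as one, and taking the majority across spreads will remove much of the spread-to-spread error. A poor slide could still affect a whole brain, but coding and mixed batches should distribute such errors similarly between the copies.

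Shared errors would shrink the difference, so their size matters. If a fairly pessimistic 20% of three-block larvae were undercalled and 5% of the others overcalled, A would read 50% and B 20%, leaving a 30-point gap. Erasing it would require calls to be almost unrelated to genotype, which is unlikely with this preparation.

Sampling noise is also too small to threaten the comparison. The standard error of the difference is roughly 9 percentage points, against an expected gap of 40. Relatedness among larvae could widen that somewhat, but collecting across several vials limits the effect.

Copy A should show a clearly larger share of three-focus larvae, about 60% against 20%, or roughly threefold. Counts of about 23 to 37 in A and 5 to 16 in B would be ordinary sampling variation, and miscalls may narrow the gap slightly. The vials can be set up as planned.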